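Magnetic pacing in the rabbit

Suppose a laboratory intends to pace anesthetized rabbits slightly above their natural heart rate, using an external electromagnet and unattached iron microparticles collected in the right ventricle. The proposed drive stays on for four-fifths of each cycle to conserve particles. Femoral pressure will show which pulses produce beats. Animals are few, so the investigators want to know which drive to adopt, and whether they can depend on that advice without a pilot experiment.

The drive should be inverted. After steady collection, apply short square pulses and leave the field off for most of the cycle. In rats at 5 Hz, 40 ms on and 160 ms off paces for some seconds, whereas the reverse timing loses about nine-tenths of the beats or more, although enough particles remain.

The engineering and scoring need no animal pilot. Verify on the bench that current falls to zero, use a low-coercivity core so that the field follows it, and score capture from pressure, since pulsing distorts the ECG.

The dose, timing and duration of capture do need a pilot, because the penalty for short gaps is established only in rats at 5 Hz. To check it in rabbits, run the proposed drive, then change to short pulses without reinjecting. Improvement rules out the proposed drive. If neither paces, inspect particle load, magnet position and field. Any other outcome requires separate, freshly loaded animals, because fading disadvantages whichever drive comes second.

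The laboratory should run the pilot, with short pulses as its default.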